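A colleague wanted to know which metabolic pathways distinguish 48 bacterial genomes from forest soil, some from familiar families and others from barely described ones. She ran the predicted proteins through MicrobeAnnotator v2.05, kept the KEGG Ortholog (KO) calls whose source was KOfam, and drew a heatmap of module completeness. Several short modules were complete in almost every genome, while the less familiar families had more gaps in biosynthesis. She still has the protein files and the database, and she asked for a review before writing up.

The KO lists need cleaning before the heatmap can be interpreted. Some KOfam profiles were built from so few sequences that they have no bit score threshold, and this version of MicrobeAnnotator accepts any match to them, even with an e-value above 1. Those calls carry the KOfam label, so her filter kept them. Many will be wrong, and a single wrong KO can complete a short module.

The first two steps matter most.

1. Open the ko_list metadata from the KOfam release she used, and list every KO without a numeric threshold.
2. Remove those KOs from all 48 genomes, whatever their source label.
3. If any are needed, score each profile against the sequences it was built from, and restore only hits reaching the lowest of those scores. An e-value filter alone may admit relatives with other functions. If rescoring is impossible, mark the dependent modules as unassessed.
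4. For all other profiles, keep hits that meet their thresholds.
5. Return to the unfiltered search results, rerunning the search if necessary. For each unannotated protein, collect hits with an e-value of at most 1e-5 and a bit score of at least half the threshold. Assign a KO only if all these hits name the same one. Strict thresholds miss divergent homologs, so this may close some gaps in her unfamiliar families. Expect roughly a tenth more annotated genes.
6. Recalculate completeness using each protein's accepted hit with the lowest e-value.

She should then compare the heatmaps before and after removal and rescue, and trace the widespread short modules to their hits. The procedure has only computational support in bacteria, its rescue cutoffs may not be optimal, and rescued proteins may act on related substrates. Any call that decides a conclusion deserves a look at reference alignments, conserved domains and neighboring genes.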